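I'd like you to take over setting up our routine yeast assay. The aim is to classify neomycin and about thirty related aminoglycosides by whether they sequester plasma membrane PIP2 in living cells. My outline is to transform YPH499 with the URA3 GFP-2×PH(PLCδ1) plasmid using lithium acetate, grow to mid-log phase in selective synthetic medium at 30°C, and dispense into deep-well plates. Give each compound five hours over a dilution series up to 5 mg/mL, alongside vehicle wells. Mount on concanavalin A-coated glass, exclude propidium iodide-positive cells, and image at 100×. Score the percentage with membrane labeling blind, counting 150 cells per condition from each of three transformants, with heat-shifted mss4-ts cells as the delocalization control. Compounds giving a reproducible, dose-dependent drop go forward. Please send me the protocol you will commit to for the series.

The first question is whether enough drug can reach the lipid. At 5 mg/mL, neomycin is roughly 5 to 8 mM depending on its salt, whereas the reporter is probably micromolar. But can the fraction that enters dislodge a tightly binding tandem probe at normal PIP2 levels? Those concentrations cannot tell us. The answer comes from limited experimental evidence on this reporter: neomycin gets in well enough to disturb PIP2 signaling, yet labeling barely changes after five hours at this dose, probably because the probe outcompetes it.

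As outlined, the screen would probably show bright rims across the neomycin series and clean delocalization in mss4-ts cells. You would trust the assay and discard real binders as inactive or impermeant, although stronger relatives might still register.

My protocol therefore lowers PIP2 partway. Add galactose-inducible myristoylated PI3K p110α to the reporter strain, with kinase-dead p110α as the control. Grow in raffinose and induce with 2% galactose during the five-hour treatment, adjusting induction so that active enzyme alone gives intermediate labeling. Keep your dilution series and scoring, and advance compounds whose dose-dependent drop from vehicle is larger with active enzyme.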